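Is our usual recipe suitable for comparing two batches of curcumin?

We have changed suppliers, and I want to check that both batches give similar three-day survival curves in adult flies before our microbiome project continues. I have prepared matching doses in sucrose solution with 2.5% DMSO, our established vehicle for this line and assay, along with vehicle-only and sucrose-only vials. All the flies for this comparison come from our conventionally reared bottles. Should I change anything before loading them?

You can load them as planned. The recipe would need rethinking if you were taking it into germ-free adults, which can die from 2.5% DMSO alone even when their conventional counterparts cope. There, keeping the old level for consistency can cost you the whole dose series, with the sucrose-only control merely showing what went wrong. You would start near 0.25% and verify the vehicle separately for each microbial condition, including recolonized animals.

All your flies are conventionally reared, however, and you are using a vehicle established for that line and assay. Changing curcumin suppliers does not remove their microbes.

Randomize age-matched flies among replicate vials, run both batches on the same days, and hold the DMSO constant across doses. Record males and females separately. Make the ordinary check that vehicle-only survival follows sucrose-only survival, then fit a curve for each batch relative to the vehicle group. Decide beforehand how large a difference would matter, and see whether the confidence interval for the batch difference falls within that margin.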